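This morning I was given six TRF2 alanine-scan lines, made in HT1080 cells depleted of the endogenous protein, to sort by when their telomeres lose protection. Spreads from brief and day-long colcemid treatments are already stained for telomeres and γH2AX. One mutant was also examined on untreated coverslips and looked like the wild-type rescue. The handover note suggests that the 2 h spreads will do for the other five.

One allele cannot vouch for the rest. Each substitution might shorten the roughly four-hour delay before mitotic deprotection, letting new damage appear on slides meant to represent interphase. That behavior is known for very few alleles, so I must look at all six.

I will stain untreated nuclei throughout, confirm that depletion produces telomeric foci and wild-type TRF2 removes them, and compute each mutant's excess over wild-type rescue within each assay. Any nuclear excess allows for carryover. A 2 h excess without one goes in the accelerated mitotic column.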